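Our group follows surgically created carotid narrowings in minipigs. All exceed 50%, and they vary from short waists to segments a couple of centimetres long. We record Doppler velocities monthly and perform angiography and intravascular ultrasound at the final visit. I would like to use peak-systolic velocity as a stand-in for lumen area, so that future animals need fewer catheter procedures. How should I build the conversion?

Build it with lesion length included, and test whether length earns its place. In human internal carotid stenoses, longer lesions, from around 7 mm, tend to have faster jets for a given area. If pigs behave similarly, velocity alone will overstate the tightness of your long segments. Human findings are mixed and the relation is not established in pigs, so fit your own coefficients.

At the final visit, measure the full length L angiographically, in diastole, using the projection where it is longest. Take minimal area A from intravascular ultrasound, and record the highest peak-systolic velocity (PSV) under consistent anaesthesia.

Fit PSV = b × L/A + c, then estimate A = b × L/(PSV − c). Discard estimates when PSV is near or below c, or when A exceeds the normal distal lumen. Examine short lesions separately, since the human cutoff may not transfer.

Adopt the model only if it outperforms velocity alone in held-out animals and leaves no error trend with length. Before dropping catheters, also verify that duplex lengths agree with angiographic ones.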